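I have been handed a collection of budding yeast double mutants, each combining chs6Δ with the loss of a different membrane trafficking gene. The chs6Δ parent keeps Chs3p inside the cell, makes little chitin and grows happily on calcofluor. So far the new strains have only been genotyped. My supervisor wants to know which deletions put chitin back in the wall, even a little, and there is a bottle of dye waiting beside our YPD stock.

"Even a little" decides the medium. On YPD, 50 µg/mL calcofluor can leave a partial suppressor looking fully resistant, and 100 µg/mL can inhibit trafficking mutants with no extra chitin. I will use buffered synthetic complete medium at 50 µg/mL instead. Cells reportedly make more chitin there, which may bring weak effects into view.

For each liter, I need 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL. After sterilizing and cooling, I add 100 mL sterile 0.7 M potassium phosphate, pH 7.0, since the dye precipitates in unbuffered medium. Fluorescent Brightener 28 goes in last. I also need matching dye-free plates, and YPD at 50 µg/mL would help distinguish strong from weak suppressors.

My controls are wild type, chs6Δ, chs6Δ apl2Δ (strong positive), chs6Δ apl6Δ (weak positive) and chs6Δ apl1Δ (nonspecific sensitivity). The evidence is thin and comes from the YPH499 background, so I will pilot these first. I want the lowest dose that separates the weak positive from chs6Δ while sparing the nonspecific control.

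Then I spot tenfold dilutions, incubate at 30°C and score on days two and three. I keep anything reproducibly inhibited by dye relative to chs6Δ, even if only on synthetic medium.

Candidates and doubtful negatives get a chitin assay. I extract 35–50 mg of cells in 6% KOH at 95°C for 90 minutes, wash the pellet, and digest with chitinase at pH 6.0 and 37°C for 18 hours. I measure N-acetylglucosamine by the borate and dimethylaminobenzaldehyde reaction at 570 nm against 0–2 mM standards. Chitin in nmol/mg equals concentration in mM times digest volume in µL, divided by cell mass in mg.

I will normalize to wild type and compare with chs6Δ across independent experiments. Only increased chitin counts as restoration. Fractionation can then test whether Chs3p reaches the surface.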